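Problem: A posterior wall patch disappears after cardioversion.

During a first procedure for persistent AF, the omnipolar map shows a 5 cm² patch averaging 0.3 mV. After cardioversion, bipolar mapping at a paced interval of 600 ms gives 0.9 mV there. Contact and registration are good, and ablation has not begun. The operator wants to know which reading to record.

Record both, then remap at 250 ms. Some tissue loses voltage only at rapid rates, so slow pacing cannot establish artefact, and most such patches return. Keep the pacing site, catheter and settings unchanged, require 1:1 capture, and pause if blood pressure falls.

If the patch drops below 0.5 mV, label it functional, meaning rate-dependent. If it stays normal, label it unconfirmed. Reserve fixed for patches already low at 600 ms. Without the fast map, this one remains indeterminate. Its return would not by itself prove fibrosis or warrant ablation.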